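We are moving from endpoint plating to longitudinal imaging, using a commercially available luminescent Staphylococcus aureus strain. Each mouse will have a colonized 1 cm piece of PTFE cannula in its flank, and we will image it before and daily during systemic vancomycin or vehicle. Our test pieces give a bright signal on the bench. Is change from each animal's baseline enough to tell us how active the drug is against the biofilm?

Baseline correction helps with unequal starting loads, but fix the implant first. A cannula buried in the flank is not perfused, and its bore clogs with inflammatory cells and tissue. Vancomycin may reach the bacteria in there poorly, while their light still passes through the wall. A persistent glow could then be mistaken for drug failure, just as a high plate count could.

Cut the cannula open from end to end before adding bacteria. Insert it with the inner surface facing down onto the tissue bed, even though turning it toward the camera is tempting. Use the same size and orientation in vehicle mice, since geometry also affects the light you collect. Look for flipped pieces before suturing and again at necropsy.

Keep a terminal CFU count as well, because luminescence depends on metabolism and oxygen. It is not well established how much opening improves the response, so try both shapes in a small pilot if you need that number. Even a strong response on opened pieces will not prove that vancomycin clears an intact cannula.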